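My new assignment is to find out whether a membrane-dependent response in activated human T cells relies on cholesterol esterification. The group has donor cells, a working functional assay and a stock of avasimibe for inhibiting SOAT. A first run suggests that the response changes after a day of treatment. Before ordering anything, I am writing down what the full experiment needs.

Ordinarily I would show that esters drop and cells survive, then name SOAT, but both checks would pass even if another enzyme drove the response. With avasimibe there is a specific candidate. In activated CD4+ cells it dampens glucosylceramide synthase (GCS), shifting membrane sphingolipids roughly as far as D-PDMP does.

So I need four lipid classes: esters, free cholesterol, and plasma membrane ceramide and hexosylceramide. Within each donor I'll take hexosylceramide over ceramide and normalise it to vehicle. Repeatedly landing below one would make me suspect GCS, which I can follow up with an activity assay.

The essential purchases are pactimibe and eliglustat, to run beside avasimibe and vehicle. I'll titrate pactimibe to the same ester loss without toxicity. A response to pactimibe only, with steady sphingolipids, argues for SOAT. A response to eliglustat only argues for GCS, and responses to both leave both involved. D-PDMP hits too much else to settle it.

The evidence behind this worry is narrow. If my cells' sphingolipids and GCS activity hold steady, I can set it aside.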